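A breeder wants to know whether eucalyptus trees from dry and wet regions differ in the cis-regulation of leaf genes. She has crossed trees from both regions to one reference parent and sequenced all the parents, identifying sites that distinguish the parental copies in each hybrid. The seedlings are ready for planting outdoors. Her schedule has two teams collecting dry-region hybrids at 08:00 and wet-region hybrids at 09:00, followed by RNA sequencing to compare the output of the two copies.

**1. Both copies experience the same morning, so why should the schedule change?**

They need not respond to it equally. If light induces one more strongly, their ratio changes between 08:00 and 09:00 even without a regional difference. Over such short periods, collection order can affect more genes than origin does. The evidence comes from limited crop fieldwork, so she must measure the effect in her trees. Under her schedule, region and time cannot be reliably separated, even if neither group shows an internal trend.

**2. How should she obtain the data?**

She should plant dry and wet families in adjacent pairs within randomised blocks. Above all, each team should alternate regions while collecting, recording order, time, team and position.

She should phase the informative SNPs against the reference parent and remove mapping-biased reads by swapping alleles and remapping. Within each sample, she can keep SNPs with both alleles, at least ten reads and an absolute log2 ratio below two, accepting the loss of extreme true imbalance. Each assignable read counts once per gene. Ratios should be roughly symmetric around zero on the log scale, vary beyond counting noise, and agree best among siblings sharing haplotypes. These checks validate only the counting.

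**3. What analysis would justify a regional difference?**

She first plots region against order. Without overlap, she must report confounding and collect again. With overlap, she fits each gene using precision weights:

log2(regional copy/reference copy) = region + block + team + cubic of order within team.

She adds design covariates such as source latitude and simplifies the curve if trees are few. She then reports how many genes respond to order and to region, comparing regional effects before and after adjustment. Persistent differences support cis-regulatory divergence in those leaves under those conditions. Drought adaptation would need further evidence.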